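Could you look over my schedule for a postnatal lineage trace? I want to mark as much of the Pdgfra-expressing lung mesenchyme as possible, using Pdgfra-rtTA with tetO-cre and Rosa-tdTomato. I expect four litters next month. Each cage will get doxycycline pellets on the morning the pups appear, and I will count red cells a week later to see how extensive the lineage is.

Your pups won't eat those pellets, so their entire dose would come through their mother. In these mice, that labels far fewer cells than injecting the pups too, and the lineage could look misleadingly small. On the day of birth, weigh each pup and give a single intraperitoneal injection of doxycycline at 100 mg/kg. With 10 mg/mL in sterile saline, that means 10 µL per gram. Start the mother on pellets containing 625 mg doxycycline per kg that same day, and keep her on them until you collect.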